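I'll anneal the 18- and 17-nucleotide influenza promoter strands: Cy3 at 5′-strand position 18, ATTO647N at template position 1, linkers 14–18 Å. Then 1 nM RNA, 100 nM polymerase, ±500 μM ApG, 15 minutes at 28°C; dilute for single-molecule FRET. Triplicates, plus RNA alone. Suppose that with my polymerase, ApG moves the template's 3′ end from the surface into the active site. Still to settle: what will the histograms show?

Cy3 marks the distal end of the promoter duplex, while ATTO647N follows the template tip. Moving that tip from the surface into the active site changes their separation. The surface site lies towards the duplex, so entry should lengthen the distance and lower the efficiency, although exact values need modelling of the dye positions. ApG pairs with the first two template bases and stabilises the inserted state. I'll keep it at 500 μM in the dilution buffer, since a dinucleotide binds weakly.

Could the dye on the tip block entry and leave me watching inactive complexes? It would have to lodge in the entry channel or prevent ApG pairing. However, it hangs on a flexible linker of roughly 15 Å, and the cavity is built to hold a template–product duplex and admit nucleotides. It might alter the balance between states somewhat, but an outright block is unlikely. The same label is also present with and without ApG, so it would not itself generate an ApG-dependent shift.

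RNA alone should give one peak. Polymerase without ApG should give a bound distribution weighted towards the higher-FRET surface state, possibly with some active-site population already present. With ApG, the surface peak should shrink and the lower-FRET active-site peak should grow, with their positions staying roughly fixed. That transfer of area between peaks, repeated across the triplicates, is the signature of the 3′ end moving inside.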